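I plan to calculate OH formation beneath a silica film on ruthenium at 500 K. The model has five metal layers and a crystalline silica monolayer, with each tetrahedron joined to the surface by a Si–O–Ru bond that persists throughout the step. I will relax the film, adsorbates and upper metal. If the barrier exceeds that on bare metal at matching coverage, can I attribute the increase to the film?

A single relaxation scheme for a covering layer can conceal an assumption about where it sits. That requires a layer loose enough to adopt different registries. Weakly bound bilayer silica is one: sliding can shift a barrier by about 0.7 eV, probably through ring alignment, so it needs both relaxed and laterally pinned pathways.

Your monolayer has no such freedom. Its Si–O–Ru bonds establish the registry, and relaxation merely lets it flex around those anchors. So yes, within the accuracy of your DFT, the increase is an effect of the bonded film. Run the one relaxed series and compare it with bare metal as planned.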